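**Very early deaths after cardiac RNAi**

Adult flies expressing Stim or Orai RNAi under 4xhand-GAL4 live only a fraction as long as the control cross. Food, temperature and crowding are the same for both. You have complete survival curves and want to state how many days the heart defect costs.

Inspect the wings. These knockdowns blister or tear them, probably because hand is also expressed in wing hearts, and flies may then get trapped. Normal-winged controls cannot correct for this, so expect a deficit roughly 2.5 times too large.

Repeat the assay, removing both wings from every knockdown and control fly on its eclosion day under matched anesthesia. Subtract the wingless knockdown median lifespan from the wingless control median. Check that result against tinC-GAL4, which leaves wings healthy. The inflation figure is tentative, so measure your own with winged groups alongside.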